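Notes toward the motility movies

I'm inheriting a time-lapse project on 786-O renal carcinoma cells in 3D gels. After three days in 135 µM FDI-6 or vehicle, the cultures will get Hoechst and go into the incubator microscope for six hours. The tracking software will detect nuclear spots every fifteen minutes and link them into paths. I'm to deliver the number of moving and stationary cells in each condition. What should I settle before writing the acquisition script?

Every track needs a nuclear spot, and about half of 786-O cells in gels have no Hoechst-visible nucleus after this treatment. Those cells would be classed as neither moving nor stationary. A fragmented nucleus, meanwhile, could start several tracks.

I'll use a spare gel from each condition first. They get 2 µM calcein-AM and 4 µM ethidium homodimer-1 for 30 minutes to show live and dead cells, with 5 µg/mL Hoechst 33342 during the closing 8 minutes. I'll combine those channels with transmitted light and step through about 100 cells in each, matching depths.

If only the treated bodies lack nuclei, my first attempt will be to track calcein outlines, adding bodies seen only in ethidium or transmitted light. I have no assurance that this recovers the affected cells, so blinded manual counts will be my benchmark. Thin shapes stay in, and inseparable groups get logged as colonies.

My table will include nuclear size and the shares of cells with undetectable or fragmented nuclei. I'm putting calcein and transmitted light into the script now.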